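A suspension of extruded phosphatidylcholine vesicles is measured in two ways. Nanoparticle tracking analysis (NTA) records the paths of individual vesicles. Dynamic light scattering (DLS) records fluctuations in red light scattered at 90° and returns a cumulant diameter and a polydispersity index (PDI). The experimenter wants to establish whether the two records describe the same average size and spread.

Finite tracks give noisy sizes, so recover number fractions pᵢ at diameters dᵢ by iterative maximum likelihood.

A thin shell scatters as d⁴[sin(qd/2)/(qd/2)]², where q is the scattering vector. This is proportional to d²sin²(qd/2), which vanishes at zero and near 350 nm here. Intensity conversion can therefore suppress both tails, plausibly explaining why it leaves relative variance roughly 40% below PDI without reconciling the means.

Consequently, keep pᵢ unconverted. Compare m = Σpᵢdᵢ with the cumulant diameter and Σpᵢ(dᵢ − m)²/m² with PDI. Their agreement is only empirical; at other angles, test both weightings across several preparations.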